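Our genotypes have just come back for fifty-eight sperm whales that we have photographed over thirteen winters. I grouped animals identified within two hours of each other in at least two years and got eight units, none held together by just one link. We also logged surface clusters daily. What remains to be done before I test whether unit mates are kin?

Check each winter separately, because accumulated links can firmly join merging units or matrilines that are often apart. Within each unit, calculate 2x/(a+b), where x is days clustered together and a and b are each whale's days identified. In well-sampled winters, eigenvector-based modularity above roughly 0.3 suggests subsets. Track their days together and apart. If separation steadily gives way to near-constant company, keep the original units and date the merger. If it fluctuates, label modules within one unit. Evidence for this distinction is limited, so test kinship pooled and split.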